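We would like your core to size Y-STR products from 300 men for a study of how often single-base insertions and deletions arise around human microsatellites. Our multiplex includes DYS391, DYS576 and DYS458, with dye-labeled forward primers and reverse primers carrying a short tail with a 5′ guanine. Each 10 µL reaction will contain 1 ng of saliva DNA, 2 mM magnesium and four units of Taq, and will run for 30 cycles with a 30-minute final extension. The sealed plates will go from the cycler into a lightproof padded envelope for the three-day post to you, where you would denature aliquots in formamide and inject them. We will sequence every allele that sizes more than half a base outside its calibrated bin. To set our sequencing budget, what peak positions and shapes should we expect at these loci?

What would I normally expect? The 5′ guanine and long final extension favor complete adenylation, giving one sharp peak per locus, one base above the tailed amplicon length. All three are tetranucleotide repeats, so the main stutter lies four bases shorter, at roughly 5 to 15 percent.

Could incomplete adenylation or dye damage spoil that? Neither seems likely with only 1 ng of template, abundant enzyme and sealed, dark plates. Calibrated bins absorb dye mobility effects, while true intermediates, such as the DYS458 .2 alleles, will need sequencing unless already binned.

But has the reaction ended when the plate leaves the cycler? Nothing has stopped it. You have 4 units in 10 µL, against a conventional 0.25, so 4/0.25 = 16 times as much Taq. It survives cycling and will spend three days at ambient temperature with magnesium and leftover nucleotides. Addition beyond the first untemplated base is inefficient, but that much enzyme and time could make it appreciable. Formamide on arrival would not undo it.

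What would I see then? I would see a shoulder, a doublet or even a dominant peak one base above the bin, with similarly displaced stutter. That could mimic the insertions you are counting, or move a real deletion back into its bin. Sequencing would reject the false insertions at your expense, but would never be triggered for the hidden deletions.

What would I budget for, then? I would stop the reactions straight after cycling with EDTA to about 5 mM, exceeding the 2 mM magnesium. Before fixing the budget, I would post a few reactions split into stopped and untreated halves, which also shows whether the added salt weakens injection. With stopped products, I am fairly confident of single in-bin peaks and only a handful to a few dozen alleles to sequence. Untreated, widespread plus-one peaks are a real risk whose size I cannot predict.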